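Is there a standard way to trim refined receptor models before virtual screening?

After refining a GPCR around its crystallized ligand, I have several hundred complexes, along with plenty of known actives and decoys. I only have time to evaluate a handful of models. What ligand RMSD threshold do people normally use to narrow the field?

Best answer: Don't use one. You screen against the vacant pocket, so a flipped pose or missing canonical contact can give the best model, while a near-native pose can underperform the crystal.

Shortlist about 25 by combined docking and protein-quality scores, cluster their interaction fingerprints at a Jaccard distance near 0.6, and take every cluster's top scorer, singletons included. Benchmark those alongside the crystal, choosing whichever best recovers your desired actives early. The evidence is thin and doesn't show that unusual poses usually win, so check your choice on held-out actives.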